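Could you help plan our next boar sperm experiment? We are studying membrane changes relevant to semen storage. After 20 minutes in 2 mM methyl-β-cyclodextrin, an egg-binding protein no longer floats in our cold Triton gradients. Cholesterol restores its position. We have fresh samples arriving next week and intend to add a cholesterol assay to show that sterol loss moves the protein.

Such gradients can arise through cholesterol removal, but also when cyclodextrin strips phosphatidylcholine and sphingolipids while measured cholesterol barely moves. Replenishment might reorder the membrane either way, so your rescue and planned assay leave the cause open.

Split next week's samples into vehicle, treated, replenished and time-matched recovery portions. Quantify all three lipid classes per milligram of membrane protein, taking 1 − treated/vehicle for each. Credit cholesterol if it alone declines and replenishment normalizes it and flotation. Published experience is mixed, so establish the pattern in sperm yourself.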